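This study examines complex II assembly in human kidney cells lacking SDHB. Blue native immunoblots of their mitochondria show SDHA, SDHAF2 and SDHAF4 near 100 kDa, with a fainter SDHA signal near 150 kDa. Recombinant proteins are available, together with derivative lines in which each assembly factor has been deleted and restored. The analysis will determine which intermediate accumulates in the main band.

Conventionally, the band would be assigned to all three proteins because their masses total about 100 kDa. However, disordered SDHAF4 can shift its complexes to around 150 kDa while its own oligomers reach 100 kDa independently.

Assignments will therefore rest primarily on purified standards. We will run each protein alone at several concentrations on native and SDS gels to identify self-oligomers. Verified SDHA–SDHAF2, SDHA–SDHAF4 and ternary complexes will be held at 4 °C and loaded beside the mitochondrial samples. Full lanes will be probed for every component.

If the SDHAF4-containing complexes migrate near 150 kDa, we will interpret the main band as probable SDHA–SDHAF2, possibly including free SDHA, with separate SDHAF4 oligomers. Across deletion and rescue lines, SDHAF4 co-precipitation with SDHA should then follow the upper band.

Expression will be measured, and oligomers at natural abundance will be reported as inferred. Published positions conflict, with some placing all three complexes below 100 kDa, so anyone applying this plan should verify them locally.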